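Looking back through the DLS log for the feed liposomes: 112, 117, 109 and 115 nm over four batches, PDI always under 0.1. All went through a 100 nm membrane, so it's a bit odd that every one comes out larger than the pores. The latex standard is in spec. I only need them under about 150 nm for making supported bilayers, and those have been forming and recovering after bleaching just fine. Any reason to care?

No, those are normal sizes for liposomes extruded through a 100 nm membrane, and 109 to 117 nm with a PDI under 0.1 is good reproducibility.

Vesicles deform as they pass through the pores, so they can emerge slightly larger than the pore diameter, which is itself nominal. DLS also reports an intensity-weighted hydrodynamic size, which favours the larger vesicles in the population.

You're comfortably below 150 nm, and recovery after bleaching shows that the bilayers are continuous and fluid, so keep the protocol as it is. Use those four batches as your baseline. If a future one jumps towards 150 nm or its PDI approaches 0.2, re-extrude it through a fresh membrane.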